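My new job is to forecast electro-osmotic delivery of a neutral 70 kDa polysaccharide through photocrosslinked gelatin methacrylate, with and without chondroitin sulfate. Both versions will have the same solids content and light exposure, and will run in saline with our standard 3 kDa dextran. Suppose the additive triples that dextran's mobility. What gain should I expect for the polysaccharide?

Answering "threefold" means carrying a comparison across a twentyfold jump in molecular mass. That holds only if the jump affects both materials equally, and an additive that alters how a network forms may alter what it lets through.

If chondroitin sulfate loosens this network, threefold is probably too low. In enzyme-crosslinked 2% gelatin, that same jump can halve mobility, while in gelatin-polyacrylate it can increase it by half, tripling the ratio. But I can't promise ninefold. The explanation is unproven, labs report mixed outcomes, and my crosslinking chemistry is different.

I'll write "possibly above threefold, to be measured", and test 3, 10 and 70 kDa dextrans in triplicate channels of both gels. Each needs a matching field-off period and a field calculated from its own resistance. I'll plot mobility against size for each gel, and take my forecast from the ratio at 70 kDa.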